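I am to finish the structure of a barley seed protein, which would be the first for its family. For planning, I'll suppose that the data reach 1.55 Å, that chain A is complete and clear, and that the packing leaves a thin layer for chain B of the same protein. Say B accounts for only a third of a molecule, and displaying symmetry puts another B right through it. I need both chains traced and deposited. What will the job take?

B will have a third of the usual density with its mate's laid on top, so tracing it where it sits could cost me a lot of time and mistakes. With 1.55 Å data and A as a guide, I should build it in a temporary cell three times as long.

Before that, I'll rule out twinning and a wrong space group, and search the images for superlattice spots. If those checks are clean, my bet is random disorder within that thin layer.

I need an axis along which the tripled packing has no clashes. Call it a. The space group stays if its operators still hold. A goes in three times, shifted by zero, one and two old a translations, and B goes in once, with everything fully occupied. Then I'll reindex to (3h, k, l), expecting completeness to drop to a third. I must give free-R flags to all reflections, including the unmeasured ones, without changing the existing flags. That prompts REFMAC5 to fill the gaps with calculated values, which is what pulls B away from its mate in the map.

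Each cycle, I'll fix B and one A, remake the other two copies, and refine with noncrystallographic symmetry restraints. I suspect this will be a good deal quicker. Missing loops may look poor, though I'd wager I can still trace them and spot wrong residues.

I mustn't be impressed by a beautiful fit. Two-thirds of the map terms will be my own model, and I'll have gained no experimental information. Geometry and rotamers need thorough checks every cycle. Difference peaks will recur at the old cell spacing, so contacts and chemistry must tell me which copy owns each one.

At the end I'll fold everything back, remove the duplicates, leave A at 1.0, and put B and its waters at 0.33. After one refinement against the original data, I'll inspect R-free and the difference map. That is the model I'll deposit.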